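A materials scientist who sees no leakage from artificial membranes in saline will reasonably consider the salt innocent. But citrate-coated gold particles that breach those membranes in saline barely do so in sugar solution. Salt contributes, perhaps by stiffening membranes or clumping particles, while the gold takes all the blame.

Microbiologists can be similarly misled when they choose MES buffer to grow Bacillus under acidic conditions. The bacteria make less of their soap-like products, and acidity seems responsible. Yet another buffer at the same starting pH supports good production, so MES or an impurity may be at fault.

What unites these cases is an abundant ingredient treated as scenery.

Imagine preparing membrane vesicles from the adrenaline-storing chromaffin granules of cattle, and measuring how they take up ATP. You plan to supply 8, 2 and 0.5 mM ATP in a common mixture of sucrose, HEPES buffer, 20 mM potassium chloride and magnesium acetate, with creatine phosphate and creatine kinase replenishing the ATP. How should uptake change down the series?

Again the surroundings stay fixed while one variable gets credit for everything. Chloride stands where the saline and MES stood, and ATP where the gold and acidity did. Expect uptake to fall further than scarcer substrate alone would dictate, making the transporter seem poorer at using dilute ATP than it is.

No analogy could supply the underlying detail, which still lacks an explanation: the best chloride concentration moves with ATP. It is roughly 10–20 mM at 4–8 mM ATP, but only about 5 mM at 1 mM. Beyond the peak, uptake collapses while most of the voltage driving it remains.

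So test each ATP level across 0–100 mM chloride, with close spacing at the low end, subtracting blanks in which bafilomycin blocks the proton pump. Keep total salt constant with acetate or gluconate, and exclude sulfate, phosphate and phosphoenolpyruvate, which themselves inhibit uptake.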